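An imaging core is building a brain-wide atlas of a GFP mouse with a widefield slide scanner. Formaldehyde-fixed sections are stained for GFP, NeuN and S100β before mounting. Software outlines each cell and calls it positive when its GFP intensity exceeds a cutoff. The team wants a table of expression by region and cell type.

Scanned intensity is roughly background plus a signal proportional to GFP abundance times epitope accessibility. If fixation lowers accessibility, dim astrocytes fall under the cutoff before bright neurons do, and the atlas looks falsely neuronal. Software cannot separate the two factors, so vary accessibility. Before blocking, heat alternate sections in 0.1 M Tris, pH 8.0, with 50 mM glycine (80°C, 15 minutes). Scan them and unheated neighbors identically. Evidence is sparse, so adopt heating only if the astrocytic positive fraction rises while heated GFP-negative tissue stays blank and markers survive.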